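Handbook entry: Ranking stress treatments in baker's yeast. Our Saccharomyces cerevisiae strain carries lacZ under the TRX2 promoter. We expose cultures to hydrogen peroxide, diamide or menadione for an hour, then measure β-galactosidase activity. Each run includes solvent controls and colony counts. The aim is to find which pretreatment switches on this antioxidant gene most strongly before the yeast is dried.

1. Rank treatments by TRX2 mRNA, using quantitative RT-PCR with a steady reference. Oxidants can damage β-galactosidase, understating each induction differently, and solvent controls and colony counts miss this.
2. Incubate extract from untreated, LacZ-expressing yeast with each dose or its solvent for an hour. Lower activity with oxidant reveals direct inactivation.
3. Treat a constitutive lacZ strain identically, because exposure inside cells differs. Activity falling relative to lacZ mRNA signals interference.
4. Accept enzyme readings only where neither test shows loss beyond replicate scatter, since otherwise strong inducers can look weak.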